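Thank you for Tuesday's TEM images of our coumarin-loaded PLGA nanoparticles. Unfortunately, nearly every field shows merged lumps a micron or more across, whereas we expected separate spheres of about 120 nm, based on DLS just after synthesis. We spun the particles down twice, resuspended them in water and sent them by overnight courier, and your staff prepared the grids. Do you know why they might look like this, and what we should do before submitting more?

The most likely explanation is that the particles aggregated during the two spins, although the images alone can't establish that. PLGA packs into a pellet that can be hard to redisperse, and washing in water removes the stabiliser that keeps particles apart. Your DLS reading, if taken before washing, would have missed this. Warmth or freezing in transit is the next possibility, since wet PLGA can soften at around 30 to 40 °C. It could also have happened here, as PLGA can merge while drying on the grid or under the beam.

The quickest check is to repeat DLS on any washed material you kept. A size well above 120 nm, or a PDI above about 0.2, points to washing or subsequent storage. If it is unchanged, any remaining shipped sample should be measured too. A poor result there implicates transport, while a good one points to our preparation or imaging. Look for sediment, mix gently and don't filter, or you may miss the lumps.

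For the next batch, use the gentlest spin that recovers the particles and resuspend fully each time, with brief sonication in a cold bath. If the size still rises, switch to dialysis or a 100 kDa centrifugal filter, without letting it run dry. Filters remove PVA poorly, so tell us which stabiliser you use. Fused particles won't separate again and would need remaking.

Please send about 200 µL at roughly 1 mg/mL, protected from light and with cool packs, insulated so that it cannot freeze. Include a DLS result from the day of dispatch and keep a matching aliquot in your fridge.

At our end, we can prepare a couple of dilutions on glow discharged grids, negative stain them and image at low dose, watching for changes under the beam. If lumps persist despite good DLS, cryo-TEM would show the suspension without drying. Good particles will probably look somewhat smaller than 120 nm by TEM, which is normal.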